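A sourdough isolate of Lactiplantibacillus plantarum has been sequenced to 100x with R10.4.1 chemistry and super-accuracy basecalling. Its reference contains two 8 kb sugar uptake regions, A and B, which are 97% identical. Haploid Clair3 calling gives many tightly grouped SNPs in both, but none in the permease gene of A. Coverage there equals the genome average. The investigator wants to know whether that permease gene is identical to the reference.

An aligner places each read where it scores best. When a strain differs densely from two similar reference copies, a read lacking unique flanking sequence may score best at the wrong one, however accurate it is.

Let each copy yield depth D. Suppose a fraction p of A's reads moves to B, and a fraction q of B's moves to A. Depth at A becomes D(1 − p + q). For a SNP carried only by A, the observed allele fraction is (1 − p)/(1 − p + q).

If p equals q, depth remains D while the allele fraction falls to 1 − p. A haploid caller facing that mixture may report nothing, even beside correct calls.

So examine base counts in both copies against single-copy noise. Then drive p and q towards zero by keeping reads that extend well into unique flanks, or by assembling across each copy. Count the supporting reads, confirm that mixtures disappear, and compare each consensus with the reference. Model-matched Medaka offers a further check, on slender evidence. Without copy-specific support, the permease remains unresolved.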